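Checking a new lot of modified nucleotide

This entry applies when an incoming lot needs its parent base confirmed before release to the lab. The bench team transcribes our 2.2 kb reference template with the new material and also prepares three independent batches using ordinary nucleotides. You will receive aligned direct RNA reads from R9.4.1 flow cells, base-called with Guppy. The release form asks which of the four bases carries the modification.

1. Calculate mismatches / (matches + mismatches) per position. Transcript-wide totals mislead, because error-prone U can rise most even when C is modified.
2. Subtract each position's average in the ordinary batches, since background differs between sites.
3. Exclude positions too thinly covered for those batches to agree, because noise creates false extremes.
4. Rank the remainder. Record the base enriched in the highest 5% over both the lowest 5% and the template, since abundance alone proves nothing.
5. Run a known standard alongside, because this check has limited validation.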